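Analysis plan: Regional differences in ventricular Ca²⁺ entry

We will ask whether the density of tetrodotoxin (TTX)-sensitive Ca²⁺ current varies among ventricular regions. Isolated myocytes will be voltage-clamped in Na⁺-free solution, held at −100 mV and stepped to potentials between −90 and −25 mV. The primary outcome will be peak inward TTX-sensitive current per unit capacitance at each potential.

The conventional first choice would be to record with Cs⁺ pipettes and treat the TTX difference current as Ca²⁺ influx. We will not do so, because Cs⁺ passes outward through cardiac Na⁺ channels and TTX blocks both movements. The difference is therefore a net current, which in mouse left ventricular apex is outward despite real Ca²⁺ entry.

Only cells meeting these conditions will enter the primary analysis:

- The pipette contains impermeant N-methyl-D-glucamine (NMDG⁺, 150 mM), 4 mM Mg-ATP and 5 mM EGTA at pH 7.3, with neither Cs⁺ nor K⁺.
- The bath lacks Na⁺, Cs⁺ and K⁺.
- Both solutions are identical for every region.

NMDG⁺ is known to expose the inward current in mouse apex at room temperature. Its use elsewhere is our safeguard against the same risk.

For each cell, we will subtract sweeps in 10 µM TTX from control sweeps and divide the inward peak by capacitance. Any Cs⁺ recordings will be reported separately. Regional contrasts will use NMDG⁺ recordings alone, with cells nested within hearts.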